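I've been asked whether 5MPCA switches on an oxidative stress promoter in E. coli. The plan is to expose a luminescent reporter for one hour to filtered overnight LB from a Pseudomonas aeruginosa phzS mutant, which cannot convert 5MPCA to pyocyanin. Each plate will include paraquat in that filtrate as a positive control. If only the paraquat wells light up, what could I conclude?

A dead or quenched reporter is the obvious fear, but the glowing paraquat wells would exclude it. What remains unverified is the stimulus, whose presence I'd be deducing from a missing enzyme. Cells denied one reaction don't necessarily stockpile its starting material. This mutant can yield next to no 5MPCA, by an unknown mechanism, so I might call the promoter unresponsive without ever having exposed it. I could conclude only that this filtrate didn't induce it.

Since other groups get mixed results, I'll check for m/z 239.0815 by LC-MS. If it's scarce, I'll switch to E. coli K-12 expressing phzA-G, phzM and phzS frameshifted at nucleotide 998, grown overnight at 30 °C with selection, and check again. Dithiothreitol at 5 mM increases the filtrate's antibacterial activity, but could itself alter a redox reporter. I'll therefore run producer and empty-vector filtrates, matched for antibiotic, both with and without it.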